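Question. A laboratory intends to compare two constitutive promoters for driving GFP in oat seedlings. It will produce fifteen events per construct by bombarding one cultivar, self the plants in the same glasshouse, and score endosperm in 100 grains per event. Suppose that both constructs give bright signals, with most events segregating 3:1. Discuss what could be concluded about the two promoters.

Model answer. The design substitutes a convenient tissue for the one of interest. Such a substitution assumes that tissues carrying the same inserts express them together, which need not hold, whatever the promoter's reputation. Endosperm is the substitute here and the seedling is the target. The result would show that both promoters work in oat endosperm, usually from what behaves as one expressing locus. Calling them equally reliable in seedlings might flatter either, and conceal a real difference.

The grounds for doubt come from bombarded wheat, where endosperm scoring overestimates expressing seedlings by about a tenth on average, and a small minority of events express in no embryos at all. Disagreement occurs even among events with 3:1 endosperm ratios. Its cause is uncertain, though silencing of complex inserts and endosperm dosage are plausible. Whether oat behaves similarly must be measured.

For every event, the laboratory should germinate the embryos of individually scored grains, including negative ones. If a grains are positive in both tissues and b in endosperm only, a/(a+b) measures how well endosperm predicts the seedling. This should be reported event by event, because pooling would hide complete failures. PCR on dark seedlings would separate silent carriers from non-carriers. The promoters should then be ranked by how many independent events express dependably in the seedlings themselves.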